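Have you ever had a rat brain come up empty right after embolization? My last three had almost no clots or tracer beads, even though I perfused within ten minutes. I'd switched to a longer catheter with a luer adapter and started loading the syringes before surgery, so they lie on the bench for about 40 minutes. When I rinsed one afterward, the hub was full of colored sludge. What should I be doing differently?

That sludge is almost certainly your missing dose. Over 40 minutes, clots and beads settle and clump, then catch in the hub and adapter. Losing the beads too points to delivery, since they can't lyse.

Keep the suspension in a tube, resuspend it at the last moment, and draw it up only once the catheter is placed, injecting within about 30 seconds. Use a low dead space syringe with a blunt needle fitted directly into the shortest practical tubing. Prerinsing with 1% albumin in saline reduces sticking.

The longer line may also hold much of your dose, so measure its dead volume and flush slowly with two to three times that. PE-50 holds about 26 µL per 10 cm, and an adapter can add 50 to 100 µL. If you must keep the long line, load the dose into the tubing just before use and push it in with saline, bypassing the hub.

Before using another rat, do mock injections into tubes with the old and new procedures, and compare counts with an aliquot pipetted directly. Aim for at least 80% recovery, and don't raise the dose to compensate, because a dislodged clump could cause a large stroke. If recovery is good but brains stay empty, check the tip position and, for carotid injections, that the pterygopalatine artery is occluded.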